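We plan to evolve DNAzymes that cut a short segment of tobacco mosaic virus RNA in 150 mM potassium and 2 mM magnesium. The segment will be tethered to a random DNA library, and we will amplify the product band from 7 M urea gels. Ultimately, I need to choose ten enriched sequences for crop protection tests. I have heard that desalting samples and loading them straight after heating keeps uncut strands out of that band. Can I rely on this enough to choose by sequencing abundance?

Gel selection enriches whatever migrates at the product position, and that can include whole molecules. Without those precautions, cations such as your potassium let some guanine-rich DNA fold within minutes of cooling and run fast through 7 M urea. Such strands can fill a pool and top your abundance list.

For individual folding DNAs, either salt-free samples or immediate loading prevents the false band. I expect the two together to protect a pool, though I would be less confident with a new library attached to RNA.

In every round, chelate with EDTA, ethanol-precipitate, and dissolve in 7 M urea buffer without added salt. Heat for five minutes at 90 °C and load a waiting gel at once. Before sequencing, run a split reaction with markers, comparing this treatment with a salty, cooled sample. A product band that loses signal to full length on desalting suggests folders are present.

Use abundance to draw up a shortlist, then test each candidate on RNA labelled differently on each side of the target site. Send forward only those that produce both fragments.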